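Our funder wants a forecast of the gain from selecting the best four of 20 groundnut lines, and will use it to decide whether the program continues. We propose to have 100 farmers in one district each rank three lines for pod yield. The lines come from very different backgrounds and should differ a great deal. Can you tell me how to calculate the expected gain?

Use gain = i × r × genetic SD, where selection intensity i is about 1.4 and r is selection accuracy. Ranks give this in residual SD units, so a forecast in kilograms also needs measured yields.

The genetic SD is the input to protect. With only 15 farms per line, estimating means from ranks and then weighting by precision tends to understate it at genetic-to-residual SD ratios near two or above. Your forecast would shrink with it, so you could choose the right lines and still undersell the program.

Before committing, simulate your allocation 30 or more times at each of the ratios 1, 2, 3 and 5. Estimate the SD from both the simulated yields and their ranks, noting failed fits. If both are on target and failures are rare, go ahead. If both are wrong, review the design and model.

If only the ranks disappoint, change the data collection. Thirty farms per line is the guide below a ratio of two, while higher ratios can demand upward of 100. Unless you can recruit on that scale, weigh the pods and base the forecast on those yields.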